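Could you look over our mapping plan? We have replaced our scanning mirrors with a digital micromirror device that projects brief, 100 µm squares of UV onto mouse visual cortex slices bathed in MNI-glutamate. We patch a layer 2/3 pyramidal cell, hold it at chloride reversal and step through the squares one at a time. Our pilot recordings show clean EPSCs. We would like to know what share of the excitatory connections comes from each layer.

Each square will also excite parvalbumin (PV) interneurons. They fire first and appear to keep neighboring excitatory cells from spiking. Your holding potential cannot restore those missing inputs, and the loss varies by layer, distorting the shares. GABA-A blockers would cause epileptiform activity, so silence PV cells briefly instead.

Inject PV-Cre mice with Cre-dependent eNpHR3.0 virus 2–4 weeks ahead, and confirm that expression covers every square. Add full-field 593 nm light from 7 ms before until 60 ms after each UV pulse. Make it bright enough to abolish uncaging-evoked spikes in cell-attached recordings from labeled PV cells.

Map every neuron with and without yellow light. For each square, sum the amplitudes of EPSCs starting at 3–25 ms, then subtract spontaneous rate × mean amplitude × 22 ms. Calculate your shares from the silenced maps and report each layer's silenced-to-control ratio.

Evidence for the effect is limited, so those ratios are your test of it in visual cortex. Treat even the silenced inputs as lower bounds, since some inhibition remains and slicing cuts axons.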